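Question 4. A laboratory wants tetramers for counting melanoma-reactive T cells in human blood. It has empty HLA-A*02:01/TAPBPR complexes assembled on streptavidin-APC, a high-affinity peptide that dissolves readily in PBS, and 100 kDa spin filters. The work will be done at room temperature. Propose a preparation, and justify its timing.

Model answer. Peptide precipitation is a common concern, but this peptide is freely soluble in the buffer.

The timing depends on a ligand displacing a bound chaperone. Where that release is slow, a short incubation leaves chaperone behind, and filtration cannot remove what is still attached. Mouse H-2Dd behaves this way: after an hour it retains TAPBPR and needs about 2.5 times more tetramer for half-maximal staining, so it is loaded overnight at 4 °C.

The problem requires a slowly releasing allele, however, and HLA-A*02:01 can release TAPBPR within an hour at room temperature. The usual short loading is therefore appropriate. Add a tenfold molar excess of peptide over monomer for one hour, block free streptavidin sites with biotin, wash with about 1,000 volumes of PBS, and stain.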